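A mouse geneticist would naturally assume that a kidney-specific tool, once shown to be inactive in a leg bone, leaves the skeleton alone. Yet one such gene-deleting tool, γGT-Cre, can operate in the spine, possibly causing deformities that get attributed to the kidney.

Immunologists face something similar when they remove neutrophils, a type of white blood cell, with an antibody against Ly6G. In allergic lungs, eosinophils also carry that protein and can vanish too, probably by direct attack. Each tool is less exclusive than its reputation.

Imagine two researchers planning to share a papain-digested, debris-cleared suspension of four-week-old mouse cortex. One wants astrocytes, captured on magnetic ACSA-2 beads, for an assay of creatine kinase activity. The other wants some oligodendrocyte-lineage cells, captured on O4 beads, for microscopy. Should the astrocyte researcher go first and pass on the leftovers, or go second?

Her assay trusts one antibody to choose a single cell type. Like the spine and the eosinophils, any unintended target would contribute effects under the wrong name, here as supposedly astrocytic enzyme activity.

She should go second. Used first, ACSA-2 beads can yield only about 60% astrocytes, with a third of the catch being O4-positive cells, probably because some display the same antigen. Prior removal brings those figures to around 85% and 6%, although the evidence is modest. Her colleague should complete the O4 column and hand over the flow-through and washes. Only then should she add ACSA-2 beads, saving a little of her final sample to stain for O4.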